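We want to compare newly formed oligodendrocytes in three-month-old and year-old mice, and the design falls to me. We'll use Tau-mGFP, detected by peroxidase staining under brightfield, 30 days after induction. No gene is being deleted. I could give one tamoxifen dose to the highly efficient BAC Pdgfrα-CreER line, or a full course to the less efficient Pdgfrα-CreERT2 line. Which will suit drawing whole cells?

Lipofuscin autofluorescence is the standard worry in older brains, but it won't trouble a brightfield stain.

Both options look like ways to label fewer cells of the same kind. That equivalence assumes each driver stays on target with this particular reporter. If a combination marks the wrong population, turning down the inducer needn't restore selectivity.

The BAC line (Kang) seems to be such a case. It is faithful with Rosa26-YFP, yet with Tau-mGFP even one dose leaves labeling all over the CNS, at 7 days as at 30. The evidence is slim, and nobody has shown that the signal needs tamoxifen or comes from neurons, plausible as neurons are. I could age mice for a year and get sections too uniformly stained to draw from.

I'll take the second option, the Rivers line, and confirm its identity from the supplier's records. Before setting animals aside to age, I'll require well-separated cells in a pilot. A share of progenitors will be labeled too, so I'll identify those with PDGFRα and draw cells with internodes. Any age difference in production gets a second test in reporter-free Kang mice, counting EdU-positive, CC1-positive cells after 0.2 mg/mL EdU water begun on day 7, for a shared period verified to label nearly all progenitors at both ages, since the usual 24 days may be too short for slower-dividing older cells.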